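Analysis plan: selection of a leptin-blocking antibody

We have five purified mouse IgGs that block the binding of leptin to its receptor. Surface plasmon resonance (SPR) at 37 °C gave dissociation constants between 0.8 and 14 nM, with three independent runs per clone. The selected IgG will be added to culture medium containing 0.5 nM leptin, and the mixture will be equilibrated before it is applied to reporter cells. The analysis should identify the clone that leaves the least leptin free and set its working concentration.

Clones will be ranked by their SPR dissociation constants. Such a ranking needs further support when an antibody is to serve as a B cell receptor, because the membrane form can capture and retain antigen differently from soluble IgG. Titration and dissociation must then be measured on B cells. Our antibody will be added to the medium as purified IgG, the form already measured, so no receptor expression is planned.

We will first inspect the sensorgrams and residuals, and confirm that the injected concentrations were suitable for each fitted KD. We will then average log KD across runs and select the clone with the lowest value. If the leading clones cannot be separated within their uncertainty, yield and stability will decide.

With antibody in large excess, the fraction of leptin left free is approximately KD/(KD + S), where S is the concentration of antibody binding sites. We will start with S at 100 times the KD, leaving about 1% free. A dilution series on the reporter cells, alongside an isotype control, will confirm the working concentration.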